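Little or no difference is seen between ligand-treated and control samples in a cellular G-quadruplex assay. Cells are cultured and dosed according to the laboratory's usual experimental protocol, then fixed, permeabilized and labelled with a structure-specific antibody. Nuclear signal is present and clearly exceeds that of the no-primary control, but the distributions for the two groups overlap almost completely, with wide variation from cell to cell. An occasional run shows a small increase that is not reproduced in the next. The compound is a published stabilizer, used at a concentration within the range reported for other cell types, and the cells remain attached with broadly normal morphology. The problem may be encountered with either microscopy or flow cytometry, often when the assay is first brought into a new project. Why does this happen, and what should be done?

Most likely, the usual culture and dosing conditions do not produce a measurable response in these cells. Uptake, efflux and serum binding make published doses unreliable guides. G-quadruplex signal also rises in S phase, so differences in confluence and cell cycle can bury a modest effect.

The quickest test is to run a responsive line, such as U2OS, alongside the project cells, treating both with vehicle, the ligand and 10 µM pyridostatin for 24 hours. Include DNase-treated samples, since a no-primary control does not establish specificity.

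If only the reference line responds, standardize seeding to reach 50 to 70% confluence and test roughly 0.3, 1, 3 and 10 times the current dose at 2, 6 and 24 hours, checking viability. Compare nuclei of matched DNA content. If the protocol involves activating macrophages with lipopolysaccharide (LPS), compare ligand and vehicle in unstimulated cells, since LPS given with or before pyridostatin can prevent the rise in signal.

If neither responds, suspect detection. Excess antibody or RNA-derived signal can mask a change, so titrate the antibody, add RNase A, fix consistently and avoid detector saturation. Nuclear signal surviving both nucleases calls for better blocking or another antibody batch. If pyridostatin works but the ligand fails in both lines, prepare fresh stock and check for precipitation.

Judge the result across three independent experiments, staining each pair together. If intensity remains flat, count nuclear foci by confocal microscopy or try G4 CUT&Tag, which can reveal local changes that total signal misses.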